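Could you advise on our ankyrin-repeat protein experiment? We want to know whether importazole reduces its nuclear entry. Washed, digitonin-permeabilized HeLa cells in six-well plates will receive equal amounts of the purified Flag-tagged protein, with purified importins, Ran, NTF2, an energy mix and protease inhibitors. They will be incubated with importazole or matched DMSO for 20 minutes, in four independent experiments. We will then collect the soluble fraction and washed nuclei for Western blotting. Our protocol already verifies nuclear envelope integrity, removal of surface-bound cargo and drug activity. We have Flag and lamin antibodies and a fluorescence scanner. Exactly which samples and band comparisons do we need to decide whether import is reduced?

The blot records Flag-tagged protein recovered with washed nuclei after 20 minutes, whereas the quantity of interest is protein that crossed the nuclear pores. The two could differ if cargo stuck to the outside of nuclei or leaked through damaged envelopes. The protocol already checks both, so full-length nuclear Flag is a reasonable measure of accumulation inside.

That band could also weaken because fewer nuclei were recovered or loaded. Lamin in the same lane corrects for this, and a brief drug exposure in permeabilized cells is unlikely to alter lamin abundance. Fluorescence detection suits the ratio, provided both signals are proportional to the amount loaded.

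Unequal cargo supply is the next possibility. In intact cells, changes in synthesis or turnover would make normalization to total cargo important. Here, equal amounts of purified protein are added, the cytosol is washed away and proteases are inhibited, so supply is fixed by design. The soluble fraction holds unimported cargo, usually in excess, and may barely change even when import falls sharply. A nuclear-to-soluble ratio would therefore mainly add noise.

Finally, some ankyrin-repeat proteins enter with Ran and NTF2 independently of importin beta. Since drug activity is verified, an unchanged signal would be interpretable, within the precision of four experiments, as insensitivity under these conditions.

Run the importazole and DMSO washed nuclei side by side for each experiment. Within the linear range, divide background-subtracted, full-length Flag by same-lane lamin, then divide the importazole value by its matched DMSO value. Average the four log ratios and calculate a 95% confidence interval. An interval wholly below zero is good evidence of reduced import. The soluble fraction is not needed for this decision.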